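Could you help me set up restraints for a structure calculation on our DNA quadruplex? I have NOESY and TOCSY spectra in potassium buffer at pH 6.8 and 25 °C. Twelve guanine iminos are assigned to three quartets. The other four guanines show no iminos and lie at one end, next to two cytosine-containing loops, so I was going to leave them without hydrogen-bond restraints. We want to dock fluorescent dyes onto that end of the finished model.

Settle whether those four guanines form a quartet before writing restraints, because they define your docking surface. If the loop cytosines form a stacked C•C pair, its protonation exchange can wipe out the iminos of an intact quartet beneath it. Your calculation could then open a pocket that does not exist. This explanation rests on limited evidence, so test it on your molecule.

1. Take the existing sample through pH 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4 at 25 °C, without reannealing. A colder NOESY alone may fail because the loops can keep moving.
2. Verify that resolved aromatic peaks retain their pattern and conformer ratios. Watch the H8 shifts of the four guanines for a local response.
3. In the fullest spectrum, probably below pH 6, divide one conformer's total Hoogsteen imino area by four times its average resolved one-proton area. Use areas because the missing protons may return as one peak.
4. Record a NOESY at that pH and look for a fourth H1–H8 cycle.

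If the cycle closes and the fold persists throughout, restrain four quartets before docking. If acid causes refolding, keep the acidic restraints out of your neutral model.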